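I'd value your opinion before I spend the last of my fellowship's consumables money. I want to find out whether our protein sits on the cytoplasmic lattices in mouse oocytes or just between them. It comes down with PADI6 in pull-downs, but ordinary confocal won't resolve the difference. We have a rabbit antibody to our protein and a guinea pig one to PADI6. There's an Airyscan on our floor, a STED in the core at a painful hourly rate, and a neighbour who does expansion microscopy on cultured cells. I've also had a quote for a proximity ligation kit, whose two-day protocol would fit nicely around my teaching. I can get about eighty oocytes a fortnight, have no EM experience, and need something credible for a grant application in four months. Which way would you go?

I'd use expansion microscopy and image on the Airyscan. Fourfold expansion gives roughly 40 to 60 nm effective resolution, which should separate lattices from the spaces between them. Skip the proximity ligation kit, because PADI6 is so abundant that a protein between lattices could also score positive.

1. Spend the first fortnight titrating both antibodies, starting around 1:100, and checking that staining reaches the centre. Validate yours on depleted material if possible. Apply primaries for one hour at room temperature on the day you fix, and pause for teaching only after that. In PFA-fixed oocytes, a night in primary, or in buffer beforehand, can give PADI6 a false cortical ring. This varies between labs, so compare a few siblings stained overnight.
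2. Use the next two batches to adapt your neighbour's protocol. Remove the zona, embed five to ten oocytes per gel, and add a DNA stain to find them. Alexa Fluor 488 and 568 survive gelation reasonably well, whereas 647 does poorly. If labelling is sparse, try a protocol that stains after expansion, anchoring and embedding promptly after fixation.
3. Collect three independent batches of about ten good oocytes, measuring expansion from their diameters. Coat the dishes with polylysine to stop the gels drifting.
4. Measure enrichment on PADI6 structures against a rotated-channel control, excluding organelle spaces. Include single-antibody controls and a soluble protein such as GFP to show what lying between lattices looks like.

Reserve money for two STED sessions, and switch if PADI6 fibres aren't visible by week eight. Immunogold EM with a collaborator would make a good confirmatory aim in the grant.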